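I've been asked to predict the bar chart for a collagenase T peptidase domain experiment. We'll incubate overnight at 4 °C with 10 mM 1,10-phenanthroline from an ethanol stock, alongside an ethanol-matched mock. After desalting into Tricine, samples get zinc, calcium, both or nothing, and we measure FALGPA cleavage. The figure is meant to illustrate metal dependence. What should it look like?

Solvent effects come to mind first, but the mock contains the same ethanol, so they won't be mistaken for chelation. What I can't take for granted is the return journey. Drawing a tall rescue bar assumes that the protein loses its metal and nothing else. If the act of removal leaves a lasting change, the bars stay level whatever I add.

For this domain, phenanthroline can be that kind of treatment. It might bind zinc within the site and pull the ligands out of position, but that is conjecture. My prediction is four similar bars at about half the control activity, with no rescue from zinc, calcium or both. A reader would wrongly take that as evidence against metal dependence.

I'll propose 10 mM EDTA overnight instead, since its effect can be reversed. We'd desalt into 250 mM Tricine, 400 mM NaCl, pH 8.2, and allow 30 minutes at 4 °C with 10 µM ZnCl₂, 10 mM CaCl₂, both or neither. There I'd sketch three low but clearly nonzero bars, and one about fourfold higher for both metals. Since labs don't all agree, I'll check the two chelators side by side, scaling each to its fully supplemented mock.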